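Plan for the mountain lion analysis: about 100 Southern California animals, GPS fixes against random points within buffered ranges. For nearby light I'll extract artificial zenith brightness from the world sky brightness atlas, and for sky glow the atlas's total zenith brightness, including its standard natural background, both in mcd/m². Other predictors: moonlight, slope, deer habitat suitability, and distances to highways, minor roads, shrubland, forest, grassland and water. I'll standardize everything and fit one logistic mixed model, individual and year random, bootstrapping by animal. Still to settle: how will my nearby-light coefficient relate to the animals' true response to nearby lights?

The atlas's total brightness is simply its artificial brightness plus a fixed natural background, roughly 0.17 mcd/m². Standardizing removes that constant, so my two light predictors will be identical.

Ordinary correlation among lights, roads and development would widen the intervals, and about 100 animals might still allow useful estimates. Here the correlation is exactly one, and only the sum of the two coefficients can be estimated. The software will drop a column, fail, or return unstable values driven by rounding. Bootstrapping cannot repair that.

My nearby-light coefficient will therefore have no interpretable relationship to the true response to nearby lights. If it survives because the other column is dropped, it will describe sky glow, since artificial zenith brightness integrates scattered light from sources tens of kilometres away or more.

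I'll use VIIRS upward radiance, at roughly 500 m resolution, for nearby light and keep one atlas variable for sky glow. Before fitting, I'll check variance inflation for those two and the road distances.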